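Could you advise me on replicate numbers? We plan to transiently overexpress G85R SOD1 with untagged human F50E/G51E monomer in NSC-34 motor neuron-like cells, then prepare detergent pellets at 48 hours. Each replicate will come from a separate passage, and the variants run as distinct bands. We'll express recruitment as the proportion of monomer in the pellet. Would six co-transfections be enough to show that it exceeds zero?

I would ordinarily check that the replicates are independent, but separate passages cover that.

What troubles me is the zero. It assumes that a protein redesigned to live without its other half gives no signal until something acts on it. Such a redesign can leave a protein insoluble in its own right, possibly because the missing contact helped to stabilize it. Replication then makes you more certain of a number that you have misread. Your six samples could give a convincing P value even if G85R recruited nothing.

There is a specific reason to suspect this. Although purified F50E/G51E is nearly native, the untagged protein overexpressed alone in HEK293FT cells rivals the ALS mutant A4V for detergent insolubility by 48 hours. I can't say that NSC-34 cells will do the same. A microscope won't settle it either, because fluorescent fusions of this same human monomer look soluble.

Before fixing the sample size, run the monomer alone in NSC-34 cells, with your intended expression level, detergent and harvest time. Put wild type and A4V beside it, and calculate pellet signal over supernatant signal for each.

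If the monomer sits near wild type, keep your readout, and use the pilot's variability to size a comparison against monomer alone. If it sits high, spend your replicates on four conditions: with and without G85R, at 24 and 48 hours. Don't subtract a constant background, because the proteins can alter each other's solubility. In that case, also reserve cultures for a separate association test, looking for fluorescent monomer retained in inclusions after 30 minutes in 0.1% saponin, with swapped tags and each fusion expressed alone.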